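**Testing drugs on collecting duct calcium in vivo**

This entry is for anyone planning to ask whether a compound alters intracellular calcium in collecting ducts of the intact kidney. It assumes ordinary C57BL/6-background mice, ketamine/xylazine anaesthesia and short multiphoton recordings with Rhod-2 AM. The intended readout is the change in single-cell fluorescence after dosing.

Two choices matter most: deliver the dye by micropuncture, and measure what the cells do without the drug.

1. **Exteriorise and stabilise the kidney.** Both pipette placement and single-cell measurements need still tissue.
2. **Prepare 10 µM Rhod-2 AM from a DMSO stock.** Load it into a pipette with a tip about 2 µm across.
3. **Infuse at 5–10 nl/min for 15–20 minutes.** Use the stereomicroscope to enter a superficial tubule or the interstitium next to it. This gives patchy but adequate labelling. The subcapsular injection used for proximal tubules leaves collecting ducts nearly blank, with or without sulfinpyrazone.
4. **Verify the duct.** Look downstream of a Y-shaped junction for a mixed population of bulging cells. Check that fluid still flows and that the signal lies in those cells, since nearby fluorescence says nothing about their calcium. For weak labelling, try allowing about 30 minutes for de-esterification before using more dye.
5. **Record a baseline as long as the response window.** Choose bright cells and excite at 860 nm. Some cells produce unprompted peaks of roughly threefold, which look like drug responses if the baseline was too brief to reveal them.
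6. **Calculate F/F₀ over the nucleus.** Subtract background from both values. Take F₀ between peaks, because including them inflates the resting level.
7. **Compare peak size and frequency with vehicle controls.** Use mice as replicates, because cells in one kidney are not independent.
8. **Track luminal diameter.** It is a rough indicator of flow. Faster flow raises calcium in isolated ducts, so a compound could act by that indirect route.
9. **End with a positive control, such as local ATP.** Do this before scoring any cell as unresponsive. Poor loading may also produce flat traces, which makes the responding fraction unreliable.

Report a drug effect only when the change stands out from both the cells' own baseline activity and the vehicle response.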